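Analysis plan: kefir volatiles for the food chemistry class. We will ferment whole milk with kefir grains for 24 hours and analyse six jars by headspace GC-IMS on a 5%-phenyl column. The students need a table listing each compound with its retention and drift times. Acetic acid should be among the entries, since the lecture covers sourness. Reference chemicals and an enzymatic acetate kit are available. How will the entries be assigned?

We will run acetic acid, ethyl acetate and diacetyl separately. On one setup, the latter two together mimic three acid peaks, while hundreds of mg/L of acid in kefir can go undetected. Labs' results differ, and 5%-phenyl columns are not inherently affected, so we will also examine similar jars with at least as much assayed acid. If those lack the peaks, we will tentatively relabel only peaks matching our aroma standards. Only if peaks overlap will we heat the drift tube to about 120 °C for diacetyl or try a polar column, then repeat the standards. Meanwhile, the kit supplies the table's acid entry.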